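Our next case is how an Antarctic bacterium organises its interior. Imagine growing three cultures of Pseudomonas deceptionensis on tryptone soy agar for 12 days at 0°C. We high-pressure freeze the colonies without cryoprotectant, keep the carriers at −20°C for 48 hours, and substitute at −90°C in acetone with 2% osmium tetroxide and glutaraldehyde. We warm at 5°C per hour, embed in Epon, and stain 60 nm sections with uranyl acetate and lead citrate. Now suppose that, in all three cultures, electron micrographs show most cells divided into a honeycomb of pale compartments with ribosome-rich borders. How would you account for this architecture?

The image records where cell material ended up after every preparation step, so the thing to follow is the water. In the growing cell, it is spread through a cytoplasm of ribosomes, proteins and DNA. Growth at 0°C does not freeze it. Successful high-pressure freezing then immobilises it as glass or very small crystals, leaving the other components in place. The absence of cryoprotectant could allow some damage in thick samples, but thin colony material often freezes well without it.

The next step is much less forgiving. Vitreous water crystallises above roughly −135°C, and crystal growth becomes rapid at higher temperatures. At −20°C for 48 hours, the still unfixed cells have ample time for small crystals to merge into large ones. Ice excludes ribosomes, proteins and salts, which become packed into the seams between crystals. Any ice-binding proteins made by an Antarctic organism are unlikely to preserve cytoplasmic fine structure through such a hold.

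Cooling to −90°C cannot reverse this segregation. Acetone dissolves the ice, while osmium and glutaraldehyde fix the displaced material as the sample warms. Epon fills the vacated spaces, and uranium and lead stain the crowded seams. The expected product is a set of pale cavities with ribosome-rich borders. Real storage granules can also look pale, but they usually form discrete rounded bodies and would poorly explain a continuous network in most cells. Agreement among three cultures offers no reassurance, because all shared the same storage.

The honeycomb is therefore best explained as an ice segregation artefact produced during the −20°C hold, and it gives no evidence of compartments in life. Fresh colonies should be frozen, stored under liquid nitrogen and transferred cold directly into substitution at −90°C. Holding some carriers from the same freezing run at −20°C should reproduce the honeycomb, while the properly stored cells should largely lack it.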